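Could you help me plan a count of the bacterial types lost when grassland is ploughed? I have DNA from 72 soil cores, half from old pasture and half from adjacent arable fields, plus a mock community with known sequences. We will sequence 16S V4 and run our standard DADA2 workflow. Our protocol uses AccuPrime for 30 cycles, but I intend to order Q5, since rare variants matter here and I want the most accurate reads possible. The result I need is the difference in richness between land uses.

Amplicons from mixed communities contain two kinds of false sequence, and polymerase fidelity describes only one. Base errors come from misincorporation. Chimeras form when an unfinished strand primes on a related template. Denoising removes roughly nine tenths of base errors, but chimera callers miss many chimeras, and the survivors would count towards your richness. Q5 could halve your raw base errors while making several times more chimeras, so settle the enzyme first.

1. Amplify the mock and a few extracts from each land use with AccuPrime and Q5, at 30 cycles and at lower numbers such as 25 and 20. KAPA HiFi is another good candidate, though it can give low yields and primer dimers.
2. Generate every possible two-parent chimera from the mock references. Before any chimera removal, flag reads at least three bases closer to a chimera than to any single reference.
3. Calculate the chimera percentage as 100 × flagged reads / total reads. This is the comparison most likely to decide your choice.
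4. Calculate base errors on the unflagged reads, before and after denoising.
5. Run your usual chimera caller on the same mock data and record what fraction of the flagged reads it catches. Removing few reads can simply mean poor detection.
6. Choose on chimeras, denoised errors and usable yield, and take the fewest cycles that give enough product. Record a new quality baseline if anything changes.
7. Process all 72 cores that way, then compare richness at equal sequencing depth, accounting for which fields the cores came from.

The evidence for particular enzyme rankings is narrow and does not separate enzymes from their buffers and cycling conditions, so let your pilot decide. Soil is also much more diverse than a mock, so do not use the mock percentage as a correction to your richness estimates.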